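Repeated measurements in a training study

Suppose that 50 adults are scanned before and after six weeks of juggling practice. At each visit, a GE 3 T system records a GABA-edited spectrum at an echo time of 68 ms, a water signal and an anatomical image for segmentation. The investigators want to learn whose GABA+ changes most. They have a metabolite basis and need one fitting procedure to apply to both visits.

Such spectra are formed by subtracting scans acquired with and without an editing pulse at 1.9 ppm. The pulse also affects macromolecules, which supply around half of the resulting 3.0 ppm peak. A feature of uncertain origin may survive at 3.2 ppm. Given only metabolites, the software can explain all three signals as one broad GABA line. The residual then looks ideal, although a constrained fit with conspicuous leftovers may distinguish people better.

Begin by viewing the average spectrum with every fitted component and the baseline. Prefer a model in which GABA does not cover 3.2 ppm and the baseline does not bulge into the peak. Where possible, add a 3.0 ppm Gaussian scaled to two protons, with a full width at half maximum of 14 Hz, and report it summed with GABA. Hold the baseline stiff and look again, because the Gaussian can capture the neighbouring feature too.

Next, take one visit's water-referenced estimates before tissue correction, remove bivariate outliers and rank-correlate them with grey matter fraction. Sound estimates should reflect grey matter's higher GABA content, but this proxy is imprecise with 50 people. The effect on change scores is not established, so inspect the components at both visits.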